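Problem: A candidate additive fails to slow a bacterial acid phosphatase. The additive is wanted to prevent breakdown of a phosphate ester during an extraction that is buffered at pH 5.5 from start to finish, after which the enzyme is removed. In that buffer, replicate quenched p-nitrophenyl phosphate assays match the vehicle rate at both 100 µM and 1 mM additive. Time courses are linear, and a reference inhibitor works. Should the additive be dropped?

Yes, drop it and try the next candidate. An acidic screen can mislead when you want inhibitors for use under other conditions, because some ligands inhibit at pH 8 despite looking inactive or stimulatory near the optimum. Here, however, the enzyme meets the additive only at pH 5.5, which is exactly where you tested it. Inhibition at pH 8 would do nothing to protect this extraction, so an alkaline screen is unnecessary. Continue comparing blank-corrected rates with vehicle in the extraction buffer, and keep additives that reproducibly inhibit beyond control scatter.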